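Differences that appear soon after a stimulus often shrink as an experiment runs on. Immunologists see this when comparing T cell receptors by an activation marker that eventually levels off. At four hours the more sensitive receptor leads, but overnight its rival can draw level. A late measurement may thus hide a real difference simply by allowing time for it to disappear.

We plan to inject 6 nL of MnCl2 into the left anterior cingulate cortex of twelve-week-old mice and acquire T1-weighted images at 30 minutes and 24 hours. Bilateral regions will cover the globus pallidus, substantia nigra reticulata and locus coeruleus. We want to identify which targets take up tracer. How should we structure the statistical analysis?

This design offers only one delayed reading of a transient input. It corresponds to the overnight assay, except that manganese signal can fall, so waiting can hide a response altogether. No model could then recover the early target.

Do not expect peak times to follow distance. The locus coeruleus enhances by six hours and then declines, probably with the emptying source, while the nearer pallidum and nigra keep increasing, possibly through relays.

1. Add a pre-injection scan and a six-hour scan.
2. Align and normalise the images, and place regions about 0.3 mm wide.
3. Calculate percentage enhancement relative to 30 minutes.
4. Test each region at both delayed times, and compare 6 with 24 hours in a mixed model with animal as a random effect.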